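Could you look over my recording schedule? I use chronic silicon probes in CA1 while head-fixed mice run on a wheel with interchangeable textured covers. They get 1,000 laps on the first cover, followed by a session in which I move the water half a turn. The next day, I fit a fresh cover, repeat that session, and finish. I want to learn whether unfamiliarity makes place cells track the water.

Extend the schedule until the second cover also has 1,000 laps, then move the water again. Your present comparison mixes unfamiliarity with coming second, and CA1 can remain largely goal-anchored in a second setting even after equivalent training.

Compare both second-cover tests with the baseline taken before the swap. If the goal-anchored share drops back, that supports novelty. If it holds, suspect history, checking against mice retested on one cover.

Treat persistence as something to verify on your wheel. Evidence is sparse, and labs differ without a known cause, with much weaker shifts possible in virtual reality.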